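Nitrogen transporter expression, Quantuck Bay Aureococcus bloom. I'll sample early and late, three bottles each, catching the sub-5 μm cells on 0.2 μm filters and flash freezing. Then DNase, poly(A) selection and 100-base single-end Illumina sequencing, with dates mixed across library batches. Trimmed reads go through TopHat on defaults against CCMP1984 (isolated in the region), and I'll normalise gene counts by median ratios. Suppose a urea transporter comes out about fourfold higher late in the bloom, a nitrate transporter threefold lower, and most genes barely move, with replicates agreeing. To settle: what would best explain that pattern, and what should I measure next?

Two nitrogen transporters moving in opposite directions against a steady background looks physiological to me, but I should consider whether alignment could produce it. TopHat's defaults allow only two mismatches per read, so wild cells that differ from CCMP1984 will lose some reads. A constant loss for a given gene cancels between dates, and a genome-wide change in mapping is absorbed by median-ratio normalisation.

To mislead me, the population would have to shift towards strains that differ sharply at these particular genes. At 1% divergence, roughly 92% of 100-base reads still have two or fewer mismatches, ignoring sequencing errors. Losing two thirds of the reads takes roughly 3–4% divergence, present on only one date, and the urea transporter would need a similar effect in the opposite direction. With a regional reference and most genes unchanged, that seems unlikely. Inspecting coverage and variants at both loci would be an easy check.

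I also wonder about changing cell abundance, since there may be much more or less Aureococcus late in the bloom. That would move its genes together, however, and normalisation handles it. It wouldn't send two transporters in opposite directions.

My best explanation is therefore a real shift in nitrogen acquisition, away from nitrate and towards urea and other reduced or organic sources, probably as nitrate is drawn down and recycled nitrogen becomes more important. Transcripts alone can't tell me whether urea supply rose or nitrogen scarcity induced scavenging. Next I'd measure nitrate, ammonium, urea and dissolved organic nitrogen on both dates, with Aureococcus counts and short 15N uptake incubations for nitrate, ammonium and urea in the sub-5 μm fraction. I'd expect urea's share of uptake to rise late. I'd also examine urease, nitrate reductase and ammonium transporters in the existing data, and use nitrogen-addition bottles to test for limitation.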